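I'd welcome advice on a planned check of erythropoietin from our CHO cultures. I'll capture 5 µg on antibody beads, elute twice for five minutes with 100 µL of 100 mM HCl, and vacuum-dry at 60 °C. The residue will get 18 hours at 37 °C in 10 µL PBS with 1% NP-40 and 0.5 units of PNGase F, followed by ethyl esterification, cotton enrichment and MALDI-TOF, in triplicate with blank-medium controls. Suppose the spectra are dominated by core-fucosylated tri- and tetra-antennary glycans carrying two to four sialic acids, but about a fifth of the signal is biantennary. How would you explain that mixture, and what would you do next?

That mixture is most likely ordinary CHO erythropoietin microheterogeneity. You are pooling three N-glycosylation sites, and Golgi branching varies between sites and molecules. Asn38 and Asn83 carry mainly highly branched glycans, while Asn24 carries more biantennary ones, so a fifth is plausible.

Without a hot detergent step, could folding have shielded some glycans and inflated that share? A substantial fraction of the larger glycans would have to escape release. However, this small protein has exposed glycosylation sites, has been through pH 1 and drying at 60 °C, and gets 18 hours with enzyme. The bulky structures also dominate your spectra, so shielding is an unlikely explanation.

Next, assign compositions using the esterification mass shifts, expecting lactonised α2,3-linked sialic acids from CHO cells, and confirm the main biantennary peaks by MS/MS. Check that the medium blanks lack them, then report each branching class as a percentage of total signal with its triplicate variation. If you need to know which site carries them, follow with glycopeptide LC-MS.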